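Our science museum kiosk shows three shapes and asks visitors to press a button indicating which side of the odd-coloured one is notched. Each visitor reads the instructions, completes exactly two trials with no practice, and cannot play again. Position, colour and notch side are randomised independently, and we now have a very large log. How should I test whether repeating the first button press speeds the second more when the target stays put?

Use the ordinary two-by-two comparison. Regress correct second-trial reaction times on response repetition, position repetition and their interaction, adjusting for colour repetition. The interaction answers your question. Report the switch-minus-repeat benefit, with a confidence interval, for both stationary and moved targets.

In long sequences, this comparison can overstate position specificity, because responses from two or more trials earlier may help at other positions. Your visitors complete only two trials, so there is no older response to overlook and no longer history to model. Describe the result as applying to immediate repetition.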